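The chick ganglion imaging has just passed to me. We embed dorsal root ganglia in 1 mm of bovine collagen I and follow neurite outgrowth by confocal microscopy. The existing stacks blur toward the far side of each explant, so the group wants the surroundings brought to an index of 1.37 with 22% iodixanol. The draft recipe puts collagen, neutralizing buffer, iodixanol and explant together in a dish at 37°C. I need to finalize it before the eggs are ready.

That recipe would leave my ganglia sitting in liquid. Collagen gels by assembling fibrils, and as little as 3% iodixanol can block this. Removing it restores gelling, but I need it there for imaging.

So I will embed without iodixanol and allow 30–60 minutes at 37°C, until the gel holds when tilted. Only then will I overlay isotonic medium with 22% iodixanol, exchanging it two or three times, about an hour apart, and keeping it in the bath. Its effect on formed fibrils is unmeasured, so I will first confirm that a soaked blank gel lasts a whole session.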